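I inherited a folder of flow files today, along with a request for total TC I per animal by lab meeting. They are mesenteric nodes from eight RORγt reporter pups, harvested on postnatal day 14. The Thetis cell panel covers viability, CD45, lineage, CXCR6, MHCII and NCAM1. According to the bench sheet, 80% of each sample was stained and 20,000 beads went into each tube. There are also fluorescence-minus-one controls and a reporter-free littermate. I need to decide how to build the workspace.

Of the four Thetis subsets, TC I carry the least RORγt, and at this age and site roughly two-fifths to a half of them look reporter-negative. If I start from reporter-positive cells, I will discard them before I ever see them. Asking for fate-mapped mice would not help much, since most would go unmarked there too.

My tree will therefore run through live singlets, CD45+, lineage-negative, CXCR6−, MHCII-high and finally NCAM1+. That whole last gate is my answer. NCAM1 is what distinguishes these cells from conventional dendritic cells, so I will place its edge carefully with the minus-one tube. Overlaying reporter-positive TC I will show me where MHCII-high should start.

Each pup's total will be its NCAM1+ events × (20,000 ÷ beads recorded) ÷ 0.8.

Then I will plot the reporter within the gate, with the littermate defining background. I expect a fairly even split, and anything near 100% positive will send me hunting for an inherited RORγt gate. My table needs the total and both fractions. Any figure meant for comparison with published counts gets the heading "RORγt+ TC I".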